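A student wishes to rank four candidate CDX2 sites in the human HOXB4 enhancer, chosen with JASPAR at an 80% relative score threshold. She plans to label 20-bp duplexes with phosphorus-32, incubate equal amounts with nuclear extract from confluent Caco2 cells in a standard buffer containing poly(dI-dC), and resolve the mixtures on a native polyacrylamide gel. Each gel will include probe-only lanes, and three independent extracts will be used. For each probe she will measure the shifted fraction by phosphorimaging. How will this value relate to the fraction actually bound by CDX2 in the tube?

A mobility shift assay separates free DNA from DNA carrying protein. The free duplex runs quickly, while each complex runs more slowly, at a position set by its size, shape and charge. Phosphorimaging is linear over a wide range, so the counts in a band divided by the total in the lane give the fraction of probe travelling in that complex.

Nuclear extract contains many DNA-binding proteins, which raises the possibility that the band reflects proteins sticking to any DNA. For that to dominate, they would have to choose the labelled probe despite the poly(dI-dC). A typical reaction contains roughly a microgram of this competitor and a nanogram or less of probe, an excess of about a thousandfold or more. Proteins indifferent to sequence therefore bind overwhelmingly to the unlabelled polymer. A 20-bp duplex also offers little room beyond the candidate site, and confluent Caco2 cells are a rich source of CDX2. Indiscriminate binding should thus contribute little to the band. The usual supershift with a CDX2 antibody will identify which band to measure if there are several.

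The fraction in that band should be a reasonable estimate of the fraction bound by CDX2 in the tube, tending to be somewhat low. Some complexes come apart during loading and electrophoresis, although the low ionic strength and confinement within the gel help preserve them. Weak complexes usually lose the most, which tends to widen the gaps between strong and weak sites while keeping their order.

She should subtract the background at the matching position in the probe-only lane, compare the four probes within each extract, and then check that the order holds across all three. Consistent, clear differences will rank the sites for binding under these conditions, while probes whose values overlap should be treated as tied.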